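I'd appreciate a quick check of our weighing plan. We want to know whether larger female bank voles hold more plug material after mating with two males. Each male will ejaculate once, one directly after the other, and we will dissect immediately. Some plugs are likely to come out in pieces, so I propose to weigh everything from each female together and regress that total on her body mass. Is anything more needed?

Your plan suits your question. The trouble with double matings comes when someone wants a plug mass for each male. In bank voles, a mixed plug that splits has protein from both males in the cervical piece and from just the second in the rear piece, and an intact plug can be mixed as well. Dividing the material by position therefore misallocates some of it.

You want one total per female, and that number is the same whoever produced the material. Isotope labelling would add nothing to it, and discarding mixed or broken plugs would throw away valid observations.

Keep the interval between the second ejaculation and dissection constant. Inspect the tract up to the cervix so that you collect every fragment, remove adhering tissue, and blot each sample in the same way. Weigh promptly, before it dries. Describe the result as plug mass remaining, since anything dislodged earlier will not reach the balance.

Then go ahead with all the pieces pooled, and regress each female's total on her body mass.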